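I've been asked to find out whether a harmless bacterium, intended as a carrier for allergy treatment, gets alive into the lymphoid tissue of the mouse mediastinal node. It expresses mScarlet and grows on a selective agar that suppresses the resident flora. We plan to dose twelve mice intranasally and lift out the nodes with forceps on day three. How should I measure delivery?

Stray airway organisms are the obvious worry, but the selective agar deals with those. What bothers me more is that my question concerns the inside of a structure, while my sample includes its outside. Any measurement that merges the two credits the interior with whatever was resting against it.

People who deliver reporters to epithelial sheets run into this. Their rare positive cells can be loose ones sitting on top, which flow cytometry counts as members of the sheet. It takes a side view to tell them apart.

My node will come with its capsule and bits of lymphatic vessel, where draining bacteria lodge. If I simply grind and plate it, I'll overestimate entry, and might recommend a carrier that never reaches the lymphocyte zones.

A homogenate can give hundreds to a thousand colonies with almost every bacterium on the periphery, and rinsing is unlikely to clear them. So six mice go to plating, for viability, and six to microscopy, for location. I'll fix those nodes untrimmed, cut 10 µm sections at several depths, and stain B220, CD3 and nuclei. After tiling whole sections at about 40×, I'll assign each intact bacterium to surrounding tissue, capsule or subcapsular sinus, B zone or T zone. I'll report delivery only if positive cultures come with bacteria in those last two.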